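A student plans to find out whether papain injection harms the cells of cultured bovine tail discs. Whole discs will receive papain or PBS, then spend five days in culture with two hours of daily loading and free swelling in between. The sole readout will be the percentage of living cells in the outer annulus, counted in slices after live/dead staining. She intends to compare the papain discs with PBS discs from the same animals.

**1. When can PBS discs be a misleading reference in this kind of culture?**

They can mislead when the question concerns hydration. Their outer annulus can gain water while that of papain discs stays near fresh values, so the treated tissue appears to have dried. Labs differ in whether they see this, so anyone measuring water content should check their own controls against uncultured day 0 discs from the same animals and report both comparisons.

**2. Would extra water distort this student's measurement?**

It would not. Her readout is viability (%) = 100 × live cells/(live cells + dead cells). Swelling spreads living and dead cells apart alike, and neither tissue mass nor volume appears in the ratio.

**3. Which comparison should she make?**

The PBS discs share the needle puncture, loading and culture time, so they isolate what papain does to survival. She should count cells at matching locations, calculate the papain-minus-PBS difference for each animal, and report the mean difference with its confidence interval. Her two-group design can go ahead as planned.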